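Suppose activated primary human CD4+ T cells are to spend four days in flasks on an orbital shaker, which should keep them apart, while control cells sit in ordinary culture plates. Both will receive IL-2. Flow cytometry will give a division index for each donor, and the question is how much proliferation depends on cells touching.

The measured difference combines lost contact, vessel effects and other effects of motion. Cell state may shift too: on rockers, these cells can lose surface CD25 and ICAM-1 despite IL-2, perhaps partly through plate format.

Identical flasks, volumes, densities and feeding cancel the vessel term. Cell state needs measuring, especially since labs get differing results. Stain both markers and calculate log2(shaken intensity / static intensity) per donor, which cancels donor brightness. If both stay near zero, compare division as planned. If either shifts, report the proliferation difference as potentially reflecting agitation and cell state alongside contact.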